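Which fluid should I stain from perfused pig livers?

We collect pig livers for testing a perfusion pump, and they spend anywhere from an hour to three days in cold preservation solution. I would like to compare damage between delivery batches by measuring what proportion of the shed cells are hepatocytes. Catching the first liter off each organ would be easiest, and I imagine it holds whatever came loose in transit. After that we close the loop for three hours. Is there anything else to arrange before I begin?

The mix of cells leaving a stored liver changes as perfusion proceeds, and the most injured organs can deliver their intact hepatocytes last. Your first liter could therefore flatter the three-day batch, placing it ahead of livers with only moderate damage.

Plan on staining the closed-loop fluid, which gathers cells over all three hours. Hold run time and pressure limits constant, stir the reservoir at the finish, and sample before rinsing. Spin at 200 g and stain within the hour. Using markers verified for pig, identify intact hepatocytes that lack leukocyte and endothelial labels, and express them as a percentage of all whole nucleated cells. Keep the absolute numbers, because dwindling leukocyte release can inflate that percentage.

This approach rests on sparse rat evidence, so it needs a pilot in pigs, particularly if yours also experience warm ischemia. Take initial outflow, recirculated fluid and a final rinse from fresh, moderately injured and severely injured organs. Adopt a fraction only if it puts all three in order and tracks aspartate aminotransferase release.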